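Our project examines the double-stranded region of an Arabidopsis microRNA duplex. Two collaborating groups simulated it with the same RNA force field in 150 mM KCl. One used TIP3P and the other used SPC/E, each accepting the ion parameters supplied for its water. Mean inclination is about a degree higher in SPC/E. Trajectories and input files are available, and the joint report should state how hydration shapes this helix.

Before making any claim about hydration, we will cross the two waters with the two ion sets. The existing runs changed both together. The K⁺ supplied for SPC/E tends to contact the major groove and phosphates more, even at equal concentration, so analysing water bridges alone could credit the wrong cause.

All four combinations will have matching boxes and ion numbers and will be replicated. Mismatched combinations are diagnostic only. Inclination, I(water, ions), will exclude two pairs at each end.

With S for SPC/E and T for TIP3P, the ion contribution will be [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. The remainder of I(S,S) − I(T,T) will be assigned to water. Swaps that disagree beyond replicate noise will be reported as an interaction.

We will also count K⁺ by distance to the nearest RNA atom, using the distribution's minima near 3.5 and 6.3 Å, to test whether binding and inclination both follow the ion set.

Support for a dominant ion effect is limited, so until these runs finish we will call ion parameters only the likely main cause.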